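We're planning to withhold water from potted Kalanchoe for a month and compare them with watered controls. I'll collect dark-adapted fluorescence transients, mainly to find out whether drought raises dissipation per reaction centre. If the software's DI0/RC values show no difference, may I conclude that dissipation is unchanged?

Not yet. Standard DI0/RC neglects excitation sharing between photosystem II units. In droughted Phalaenopsis, correcting for this can uncover increased dissipation. Kalanchoe may or may not follow suit, so check using same-age leaves.

Export fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm), then find:

W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
VJ = (FJ−F50)/(Fm−F50)
C = (WE−W)/[VJ×W×(1−WE)]

Retest after multiplying each transient's DI0/RC by its own 1 + C. With similar factors and matching verdicts, keep the ordinary result. Otherwise, publish both, stating that any conclusion that changes depends on the sharing model.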